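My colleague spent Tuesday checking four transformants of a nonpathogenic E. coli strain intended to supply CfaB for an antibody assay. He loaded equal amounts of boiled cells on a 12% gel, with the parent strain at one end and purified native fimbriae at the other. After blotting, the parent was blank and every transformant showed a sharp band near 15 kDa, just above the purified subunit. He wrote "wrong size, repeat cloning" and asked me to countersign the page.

Mix the purified fimbriae into parent lysate and judge the transformants against that lane. It should have been on the first gel. CfaB can migrate more slowly amid whole-cell material, so his comparison cannot distinguish an altered protein from a correct one in lysate. Fresh clones could easily give the same picture.

I would ask him to add the standard before the sample buffer, at about the test bands' intensity, using parent cells grown and loaded like the transformants. He should run it beside pure fimbriae, followed by the transformants and plain parent. Any clone whose band lines up with the mixture passes, provided the plain parent stays blank. For a borderline clone, he can add standard directly to its lysate: one intensified band favours identity, and a persistent pair suggests a real difference.

The effect is known from only one laboratory's gels, so he should establish our own shift and tolerance by repeating the pure and mixed lanes. Meanwhile, he should keep all four clones.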